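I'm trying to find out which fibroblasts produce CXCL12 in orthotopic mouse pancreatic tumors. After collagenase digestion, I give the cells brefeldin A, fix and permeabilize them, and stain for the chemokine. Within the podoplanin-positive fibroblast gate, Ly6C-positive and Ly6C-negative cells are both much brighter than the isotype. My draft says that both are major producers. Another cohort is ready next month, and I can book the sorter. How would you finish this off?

Hold that sentence until you have a surface-only stain and transcript data for each subset. CXCL12 sticks to cells through receptors and heparan sulfate, and permeabilized cells display both that material and their internal supply. Brefeldin A does not strip it off, and an isotype misses it because the antibody is binding real CXCL12. Even after collagenase, capture can account for over half of a subset's signal.

Here is how I would handle the next cohort.

1. Add brefeldin A from the start of digestion, and continue for roughly four hours in all.
2. Divide each tumor suspension in two. Stain one half for CXCL12 while it is intact and on ice, then wash, fix and permeabilize. Stain the other half after permeabilization. This pairing is the essential change.
3. Use identical antibody, concentration and detector settings, with a separate background control for each half.
4. Subtract background from each subset's medians. The first half gives surface signal, and the second gives total. For every mouse, compare subsets on total minus surface, and also report surface divided by total.
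5. Check that estimate by covering surface epitopes with unlabeled antibody of the same clone before internal staining. Fixation affects staining, and neither procedure is a validated correction.
6. Use your sorter booking for Cxcl12 qPCR on both subsets, as cells can also endocytose the protein.
7. Assess tumor and endothelial cells too before calling anything a major source.

A subset earns the name producer when its internal protein and RNA agree. If its signal is largely external and its RNA is scarce, capture is likely, though it may still make a little and the supplier remains unknown. Evidence for unequal capture is narrow, so your pancreatic samples must settle its size.

For now, write that both subsets stained positive in an assay that cannot separate synthesized from surface-bound CXCL12.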